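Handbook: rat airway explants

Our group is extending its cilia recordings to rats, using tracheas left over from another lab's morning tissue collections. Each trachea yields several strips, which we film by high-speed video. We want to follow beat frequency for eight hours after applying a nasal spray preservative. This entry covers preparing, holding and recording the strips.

Start from the minimal bath that sustains fresh mouse trachea for twelve hours. Its evidence is limited even in mice, and it is unvalidated in rats, so step 4 must precede any preservative experiment.

1. Dissolve 8.77 g NaCl (150 mM) and 0.309 g KCl (4.15 mM) per liter. Saline alone lets mouse cilia stop within about six hours, so potassium is essential. Add calcium or buffer only if your question depends on extracellular calcium or controlled pH. Magnesium is not needed for mouse beating.

2. Add 1.80 g anhydrous D-glucose (10 mM) per liter. Without it, frequency sags in sessions longer than two hours. Lower amounts are untested.

3. Dissect, hold and image in this solution, keeping strips at 37–37.5 °C without added CO₂. Cold plain saline quickly stops a large share of cells, and prolonged refrigeration also reduces the number beating.

4. Run untreated strips for the full eight hours alongside strips in L-15 with 10% fetal bovine serum. Check drift, flow, viability and pH, and adopt the simple bath only if it holds up.

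5. Pair each treated strip with an untreated strip from the same rat at every time point. Mouse frequency rises by roughly a third with glucose, and richer medium does not abolish the rise. Similar drift in rats could hide slowing by the preservative if you compared only with starting values.

6. Record one second at about 300 frames per second for frequency. Then record ten seconds at 30 frames per second to count beating cells and track 1 µm beads. Scattered survivors can beat normally while moving no fluid.

7. Divide each bead's net displacement by its path length to obtain directionality. Fresh mouse tissue exceeds 0.9, whereas values near 0.2 indicate Brownian motion.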